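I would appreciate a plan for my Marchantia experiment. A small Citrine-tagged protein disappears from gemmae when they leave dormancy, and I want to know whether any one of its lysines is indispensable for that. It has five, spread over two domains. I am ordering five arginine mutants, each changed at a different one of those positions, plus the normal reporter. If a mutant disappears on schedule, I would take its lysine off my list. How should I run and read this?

Your design supports that reading. Crossing off lysines becomes unsafe when many are changed in the same construct. For histone H1.1 in Arabidopsis female spore mother cells, a large block of folded-domain substitutions is depleted like wild type even though one of them alone makes the protein persist. Each of your constructs carries just one substitution, so there are no companion changes to conceal its effect, by any mechanism. You can proceed in the ordinary way.

1. Build all six reporters with the same promoter, tag and vector, and verify their sequences as you would for any cloning. Arginine is the right replacement because it keeps the positive charge but cannot accept ubiquitin.

2. Transform them into the same background and establish several independent lines for each. With only five sites, you have no need to rank candidates, since every one gets its own test.

3. Grow the lines together and image dormant gemmae to record the starting signal. Keep the microscope settings the same across constructs.

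4. Release the gemmae from dormancy and image them again at the stage when the normal reporter has gone. Include the normal reporter in every session.

5. Code the images and score depletion without knowing the genotype. Summarize the results by line, so that each mutant is judged on independent transformants.

6. Read each construct directly. A mutant that persists across lines identifies a lysine needed for normal removal. A mutant that disappears with wild type shows that its lysine is not individually required, which is exactly the question you are asking.

Place the order as it stands. Take each lysine whose mutant disappears on schedule off your list, and carry forward the ones whose mutants persist.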